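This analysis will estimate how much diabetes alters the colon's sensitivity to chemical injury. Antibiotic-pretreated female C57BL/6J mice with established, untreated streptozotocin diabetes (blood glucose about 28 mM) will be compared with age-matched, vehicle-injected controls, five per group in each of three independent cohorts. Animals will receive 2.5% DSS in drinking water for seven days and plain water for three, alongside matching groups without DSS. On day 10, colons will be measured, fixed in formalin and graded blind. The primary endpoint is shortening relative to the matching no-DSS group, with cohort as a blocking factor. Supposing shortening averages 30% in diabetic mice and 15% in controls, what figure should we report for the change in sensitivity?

Mice with glucose near 28 mM lose water in their urine and typically drink several times as much as controls. At the same 2.5% concentration, they will therefore swallow far more DSS, which could by itself explain twice the shortening. The no-DSS groups correct for baseline colon length, but neither they nor blocking by cohort correct for dose. We will report the result only as 15 percentage points more shortening under unequal exposure, with no figure for sensitivity. To estimate sensitivity, we will measure daily intake per cage, lower the diabetic groups' DSS concentration to match the dose per gram of body weight, and compare shortening at matched intake.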